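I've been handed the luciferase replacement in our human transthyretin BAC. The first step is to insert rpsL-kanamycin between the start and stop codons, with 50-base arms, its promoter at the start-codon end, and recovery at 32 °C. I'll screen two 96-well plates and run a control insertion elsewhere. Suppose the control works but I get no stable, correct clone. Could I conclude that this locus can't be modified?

I would have tried only one arrangement of a part that I regard as disposable. Even a part that's due for removal must be carried through many cell divisions, and the way it faces can affect whether the construct lasts.

My cassette points with the gene. The control would vouch for the cells, but not for that intermediate, so I could abandon a perfectly usable BAC.

In fact, at transthyretin this direction is known to fail and the opposite one to work. The reason is unknown, and having its own promoter doesn't protect the cassette. I'll reverse it before ordering, by exchanging the primers' 24-base cassette-binding segments while leaving the arms alone. Then I'll check both junctions, retransform, and confirm the digest after regrowth. The luciferase will still go in the gene's direction.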